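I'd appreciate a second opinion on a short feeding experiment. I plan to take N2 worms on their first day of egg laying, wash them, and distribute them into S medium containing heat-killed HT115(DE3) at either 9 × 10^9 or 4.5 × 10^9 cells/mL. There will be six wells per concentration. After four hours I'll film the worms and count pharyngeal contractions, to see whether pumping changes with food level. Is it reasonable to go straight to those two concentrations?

Go ahead with both concentrations as you've described them. Worms that are laying eggs are adults, and that removes the developmental concern about halving this food.

That concern applies to young larvae growing in liquid on heat-killed E. coli. For them, a twofold cut from an adequate ration can bring on dauer arrest, going by practical observation rather than a plotted dilution series. A comparison of food levels then becomes a comparison of life stages. Your animals have already passed the point at which dauer is possible, so it makes no difference whether heating costs the food some nutrients or makes it harder to reach. They will be adults at both concentrations, and their response to the smaller supply is exactly what you want to measure.

Your design already contains the full-food comparison it needs. Wash the worms, distribute them among the twelve wells, and film at four hours. Then average the pumps per minute within each well and compare the six full-food wells with the six half-food wells.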